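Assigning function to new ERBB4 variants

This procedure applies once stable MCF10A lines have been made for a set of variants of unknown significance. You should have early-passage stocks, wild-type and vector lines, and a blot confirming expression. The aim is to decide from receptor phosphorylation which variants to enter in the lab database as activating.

The customary overnight starvation and ten-minute neuregulin pulse can leave activating variants indistinguishable from wild type. Never enter "not activating" on that basis.

1. Withdraw EGF for eight days, keeping 10% serum and other supplements, because growth-assay conditions can expose missed differences.
2. Maintain cultures with and without 50 ng/mL neuregulin-1β throughout, to assess both stimulated and basal activity.
3. Include S303F, because negatives mean nothing unless this known activator exceeds wild type.
4. Blot on day 8 and compare phospho/total ERBB4, since receptor levels can shift. Enter reproducible increases over condition-matched wild type as activating.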